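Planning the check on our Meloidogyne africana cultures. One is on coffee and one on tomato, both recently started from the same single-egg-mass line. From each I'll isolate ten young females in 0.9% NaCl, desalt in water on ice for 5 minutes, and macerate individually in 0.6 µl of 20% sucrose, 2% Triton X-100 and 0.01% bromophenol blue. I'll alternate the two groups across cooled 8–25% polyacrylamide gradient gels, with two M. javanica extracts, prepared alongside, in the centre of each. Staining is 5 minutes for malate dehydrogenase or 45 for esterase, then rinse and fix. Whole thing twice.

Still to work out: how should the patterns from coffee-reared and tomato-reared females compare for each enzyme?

Let's start with what makes the bands. We're staining the females' own enzymes, whose mobility depends on their charge and size, and so mainly on nematode genotype. Both cultures recently came from one egg mass, leaving little opportunity for divergence.

Could the host still show through? Coffee roots are rich in phenolics, and plant tissue has its own esterases and malate dehydrogenase. To change the pattern, though, enough root material would have to accompany an isolated, rinsed female to rival her enzymes or damage them. That is unlikely with clean dissection. Nutrition could more easily alter female size and enzyme quantity, so we might see weaker staining or lose a faint minor esterase band, without the main bands moving.

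We should also consider whether poor extraction or a bad run could broaden the malate dehydrogenase bands into something that looks characteristic. We have desalting and cooling to limit that, and M. javanica prepared alongside on every gel. A general fault should blur those reference lanes too, while a local fault should follow gel position or individual extracts. To mislead us, it would have to affect M. africana consistently across alternating lanes and both runs while sparing the reference. That is improbable, so a reproducibly broad band beside sharp controls would be a property of these nematodes' extracts.

We therefore expect coffee-reared and tomato-reared females to give the same esterase pattern and the same malate dehydrogenase pattern, with matching main band numbers and relative mobilities, although intensity may vary. We'll score each enzyme against M. javanica, which should show its three-band J3 esterase and single-band N1 malate dehydrogenase phenotypes. If we found a reproducible difference in main band positions, we'd check for a mixed or mislabelled culture before attributing it to the host.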